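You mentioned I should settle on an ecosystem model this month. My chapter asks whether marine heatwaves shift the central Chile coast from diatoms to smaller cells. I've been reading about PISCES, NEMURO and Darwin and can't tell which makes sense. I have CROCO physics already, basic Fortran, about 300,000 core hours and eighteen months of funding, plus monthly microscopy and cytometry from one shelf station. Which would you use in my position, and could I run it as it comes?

I'd use PISCES. It is already coupled to CROCO, has been used extensively in the Humboldt system, and separates diatoms from nanophytoplankton with iron and silicate limitation. You can run it as it comes for a first test, but expect a few months of regional adjustment before trusting the results.

Its main limitation is that the standard version has no separate picoplankton. If your cytometry shows that these drive the shift, check whether your CROCO release includes the quota version of PISCES, which adds them at extra cost. Darwin is better if you need a full size spectrum, but moving to MITgcm or coupling it yourself would eat much of your funding. NEMURO also has only two phytoplankton groups, so I'd choose it only if your group already supports it.

I'd proceed in this order:

1. In the first two months, check that your physics reproduces the observed heatwaves, using the usual definition of at least five days above the seasonal 90th percentile. Convert your counts to carbon and see whether the shift appears there.
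2. By month three, time one year with default biology, budgeting roughly three to five times the cost of physics alone. Take boundary nutrients and oxygen from World Ocean Atlas or CARS, carbon from GLODAP, and iron from a global PISCES run.
3. By month eight, spin up for three to five years and evaluate nutrients, oxygen, chlorophyll and diatom fraction. Fix boundary biases first, then adjust a few grazing or iron supply parameters, withholding one heatwave as a test.
4. By month thirteen, finish the hindcast and experiments, leaving five months to write. Keep a third of your hours for reruns.

Your most useful experiment is to give the biological rates climatological temperatures while retaining the heatwave circulation, which separates direct warming from changes in nutrients and light. Save growth limitation and grazing terms from the start, because you'll need them to explain any shift.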